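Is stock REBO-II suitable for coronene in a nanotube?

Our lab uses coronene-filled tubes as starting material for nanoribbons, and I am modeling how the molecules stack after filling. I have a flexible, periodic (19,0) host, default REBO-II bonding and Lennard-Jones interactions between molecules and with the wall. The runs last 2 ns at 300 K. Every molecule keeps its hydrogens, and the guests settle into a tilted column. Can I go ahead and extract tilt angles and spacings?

Yes, you can use the default bonding parameters and analyze the column normally.

Hydrogen retention becomes an obstacle when you want hydrocarbons to fuse into a ribbon within nanoseconds at about 3000 K. For that purpose, the C–H bond is softened to roughly 3.8 eV, with care to preserve enough edge hydrogen to prevent curling. Your runs describe stacking at 300 K, where real coronene stays intact. Keeping every hydrogen is the correct behavior, and altering that bond would only distort the molecules you are measuring.

Discard the initial settling period, then fit a plane to each molecule's carbons. Take the tilt as the angle between that plane's normal and the tube axis. Measure the separation of neighboring centers along the axis, allowing for the periodic boundary, and report the perpendicular distance between planes separately. Estimate uncertainties with block averages and independent starting arrangements.

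Your answer will depend mainly on tube diameter, loading and the Lennard-Jones parameters, so state all three and check that the cell length is not forcing the spacing.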